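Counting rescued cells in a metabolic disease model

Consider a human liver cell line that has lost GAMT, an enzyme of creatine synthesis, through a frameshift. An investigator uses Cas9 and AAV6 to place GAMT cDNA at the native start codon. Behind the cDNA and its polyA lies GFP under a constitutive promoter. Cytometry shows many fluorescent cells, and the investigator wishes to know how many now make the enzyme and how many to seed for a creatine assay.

A reporter with its own promoter marks the presence of the donor. Half a culture can fluoresce while virtually none of it makes the intended protein. The likely reason is that the added promoter suppresses the native one, an effect that ending the transcript with a polyA need not block. This explanation is unproven, the evidence comes from a single other locus, and such donors work at some genes. The following procedure reduces the risk and tests for it.

1. Make the reporter depend on the cDNA. This is the most important choice. Remove the cDNA's stop codon, append P2A, GFP, WPRE and polyA, and omit any internal promoter. Use homology arms of about 850 bp. The gene must be active in the cells to be selected.
2. Hold the AAV genome under about 4.7 kb, because even a modest excess can sharply reduce editing.
3. Try each donor in GAMT-null cells, since existing enzyme would conceal failure. Run parental, unedited and donor-only samples alongside.
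4. Stain for GAMT and compare its intensity with that of parental cells. Calculate R = (GAMT-positive fraction − background) / GFP-positive fraction. Fluorescence is a valid count only when R is near one.
5. When R is low, measure integration by junction PCR or ddPCR, placing one primer outside the arm. Abundant correct insertion without enzyme requires a new donor, and enrichment will achieve nothing.
6. Seed the required number of expressing cells divided by the measured GAMT-positive fraction. For an untested two-cassette donor, that fraction could be almost zero.
7. Economise on AAV6 by titrating it without serum. Add virus two hours before electroporation, and return serum about four hours after the virus goes in.
8. Assay both unsorted and GFP-positive cells. For a cell-intrinsic readout, rescue in the unsorted culture should roughly follow the corrected fraction.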